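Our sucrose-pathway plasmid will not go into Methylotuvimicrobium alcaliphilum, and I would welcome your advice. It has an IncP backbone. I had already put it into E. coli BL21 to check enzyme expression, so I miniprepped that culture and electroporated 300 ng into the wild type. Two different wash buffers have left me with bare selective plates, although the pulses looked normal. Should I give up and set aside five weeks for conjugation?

First spend a few days remaking the DNA in TOP10 or DH10B. Both provide Dam and Dcm methylation, whereas BL21, as a B strain, naturally lacks Dcm. Plasmid without that mark can give no colonies in your organism, and changing the wash buffer cannot supply it.

Electroporate the new preparation beside a known replicating vector from the same host and a no-DNA control. Include 300 ng of the old DNA too, because the evidence is slim and my concern about BL21 comes from its genotype. If only the known vector works, investigate your construct or its preparation.

Once you have PCR-confirmed transformants, keep that DNA source and tune buffer, voltage and recovery, starting with overnight recovery without antibiotic. Compare colonies / (micrograms of DNA × fraction plated) across about three runs.

Conjugation alone may not rescue you, since the wild type's native plasmid seems to hinder IncP vectors delivered that way. If yields remain poor, consider a cured recipient, though its advantage for electroporation is only inferred.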